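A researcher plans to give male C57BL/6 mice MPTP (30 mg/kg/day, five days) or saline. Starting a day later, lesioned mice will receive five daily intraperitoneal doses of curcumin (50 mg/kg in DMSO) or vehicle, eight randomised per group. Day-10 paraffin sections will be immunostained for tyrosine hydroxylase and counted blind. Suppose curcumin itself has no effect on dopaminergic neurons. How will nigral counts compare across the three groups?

I'll begin with the lesion. Five daily doses of MPTP at 30 mg/kg normally leave male C57BL/6 mice with clearly fewer tyrosine hydroxylase-positive nigral neurons, and that deficit should be visible by day 10.

Could the DMSO rescue them? It scavenges hydroxyl radicals, so some protection is conceivable. But treatment starts a day after the MPTP course, when conversion to MPP+ and its uptake are essentially over and much of the injury is under way. The solvent would have to reverse most of that damage to erase the lesion, which I think unlikely. More decisively, both lesioned groups receive it, so any protection would lift both equally and could not be credited to curcumin in that comparison.

I also wonder about the marker, because stressed neurons can lose tyrosine hydroxylase without dying. At this early time, the counts may overstate actual cell death. That affects what I call the deficit, but with an inactive drug it applies equally to both lesioned groups and leaves the ranking unchanged.

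I therefore expect the saline group to have the highest counts, with the MPTP plus vehicle and MPTP plus curcumin groups both lower and about equal to each other. As a rough estimate, both will sit 25–50% below saline, and any gap between them should be sampling noise.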